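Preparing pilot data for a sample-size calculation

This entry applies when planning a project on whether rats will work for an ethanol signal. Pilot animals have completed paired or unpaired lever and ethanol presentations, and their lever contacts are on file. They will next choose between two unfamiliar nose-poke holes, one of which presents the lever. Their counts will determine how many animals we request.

1. Book about four daily tests. Conditioned reinforcement by ethanol cues may appear in only some later sessions, so calculating from day one could badly misjudge the animals needed.
2. Count the sign-trackers, which engage the lever during training. They may carry the entire effect, making their frequency important for recruitment.
3. Keep all tests even if you habituate. Brief exposure does not guarantee first-day preference, and exploration has not been shown to cause the delay.
4. Withhold ethanol so that only the cue is earned. Present it for 2.5 seconds after each of the first three active pokes, then on a variable-ratio 2 schedule.
5. Calculate paired (active − inactive) minus unpaired (active − inactive) to control for nonspecific responding. Analyze group, hole and session together.
6. Base power on prespecified, corrected comparisons, including sign-trackers versus other paired rats. Selecting the best day afterward exaggerates the effect.
7. Verify timing in the pilot, because laboratories disagree. The delay comes from one group, whereas food cues elsewhere commonly succeed in one session with no habituation mentioned.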